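Dear colleague,

A hurried chemist would label the violet pigment "betanin" when Nicotiana benthamiana leaves express beet pigment genes without a sugar-attaching enzyme. Mass and colour both fit. Yet it appears to be mainly gomphrenin I, probably because a leaf enzyme puts glucose at another position. When two substances give one reading, we tend to credit the one we wanted. Now to your project.

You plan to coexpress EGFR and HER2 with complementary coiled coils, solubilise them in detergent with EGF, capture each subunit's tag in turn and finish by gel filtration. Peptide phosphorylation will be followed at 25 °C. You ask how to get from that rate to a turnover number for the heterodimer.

Your final evidence of identity will be size, and size cannot distinguish relatives built on the same scale. Your betanin is the heterodimer, and its double is the EGFR homodimer, which EGF strongly favours. They can elute together, and the mixture still gives both gel bands. A faster homodimer would flatter your number, and a slower one would depress it.

Even with the coils and all three columns, about half the dimers can be homodimers. Nobody knows how they persist, and that figure rests on slim evidence from kinase-deleted receptors, so measure yours first. Chromatography resolves the pigments, but you should count subunits. Obtain the EGFR:HER2 molar ratio, R, by quantitative mass spectrometry of the assayed pool. With only these two dimers present, the heterodimer fraction is 2/(R + 1). Assay EGFR homodimers separately and subtract their weighted contribution, then divide by that fraction. Finally, compare a preparation with EGFR's dimerization arm, precursor residues 266–281, replaced by a flexible linker. This disrupts homodimers while sparing HER2 binding and phosphorylation, but measure R for that preparation too.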